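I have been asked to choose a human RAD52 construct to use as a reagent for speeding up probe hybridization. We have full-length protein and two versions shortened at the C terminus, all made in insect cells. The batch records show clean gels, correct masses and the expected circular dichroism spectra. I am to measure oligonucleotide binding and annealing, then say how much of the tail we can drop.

Those records cannot tell me whether the rings are open or closed, and insect cells can yield both. Shortening the tail may increase the closed share, bringing perhaps tenfold weaker ssDNA binding and no boost from RPA. I could reject a construct that merely needs fractionating.

Since labs differ, and some get closed rings alone, I need to look for myself. I will put each batch over Resource S with a salt gradient, expecting open rings first, and check the peaks by electron microscopy. Then I will choose by comparing open pools at equal ring concentrations.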